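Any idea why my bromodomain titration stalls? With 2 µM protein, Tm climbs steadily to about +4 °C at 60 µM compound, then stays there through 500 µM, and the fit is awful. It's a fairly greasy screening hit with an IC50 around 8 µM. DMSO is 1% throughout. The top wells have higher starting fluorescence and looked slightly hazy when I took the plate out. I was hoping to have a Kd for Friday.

Your compound is almost certainly precipitating above about 60 µM. Tm should keep rising beyond saturation, and the haze and high starting fluorescence suggest dye-binding aggregates.

Drop the plateau and any wells with raised starting fluorescence, then refit with a thermodynamic model, since a sigmoid mistakes the solubility limit for saturation. If too few points remain, run eight to ten concentrations from 2 to 50 µM in triplicate, diluting in neat DMSO and including protein-free controls. To confirm precipitation, spin 30, 60 and 200 µM samples and see whether supernatant absorbance levels off. Avoid adding DMSO, which competes for the acetyl-lysine pocket.

That should give you an apparent Kd near Tm by Friday. For a room temperature value, try ITC with 300 µM protein injected into 30 µM compound, matching the DMSO.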